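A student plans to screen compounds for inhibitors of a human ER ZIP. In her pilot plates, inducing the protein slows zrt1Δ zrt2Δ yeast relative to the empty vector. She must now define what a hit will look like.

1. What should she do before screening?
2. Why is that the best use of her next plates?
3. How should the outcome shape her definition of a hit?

1. She should test for rescue by the cell-penetrating chelator TPEN, growing both induced strains with and without 20 µM, or less if the control weakens.
2. Even importer-deficient yeast may suffer cytosolic zinc overload from an ER ZIP. Chelation should relieve that but not general expression stress. Harm from added zinc would fit either explanation.
3. If the ZIP strain's own growth improves, compounds that restore growth become candidate inhibitors, although chelators and expression blockers could also score. Evidence across ZIPs is thin, so she should verify that a transport-dead mutant grows normally.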